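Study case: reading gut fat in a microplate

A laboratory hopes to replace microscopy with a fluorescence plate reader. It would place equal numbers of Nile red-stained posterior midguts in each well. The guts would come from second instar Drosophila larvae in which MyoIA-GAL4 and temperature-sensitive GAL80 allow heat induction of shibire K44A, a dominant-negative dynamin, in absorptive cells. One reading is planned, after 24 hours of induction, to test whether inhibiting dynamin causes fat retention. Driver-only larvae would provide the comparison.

Question 1. How does the reading arise, and what would it miss?

Answer. Each well sums the fluorescence from lipid present at dissection, together with background. It holds no record of droplets that have come and gone. In second instars with K44A induced in absorptive cells, droplets spread through most of the posterior midgut by 6 hours and almost disappear by 24. The planned reading could therefore suggest no retention despite heavy earlier loading. Adding wells would only measure the late state more precisely.

Question 2. How should the laboratory choose its collection time?

Answer. Start by rearing at 18°C and inducing on prewarmed food at about 29°C, handling the driver-only larvae identically. Color the food so that feeding can be seen. Loss of appetite is only one candidate explanation for the clearing, but if larvae stop eating, later changes cannot be put down to lipid transport alone. Stain guts from both groups at 0, 6 and 24 hours, and inspect them under a microscope as well as in the reader.

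Filling followed by emptying in K44A guts alone supports a harvest near 6 hours. Loading that persists above controls permits a later one. Parallel changes in controls call for a look at temperature, diet and larval stage. If no droplets build up, add 3 and 12 hours and verify transgene expression.

Question 3. How should the main plate be prepared and reported?

Answer. Offset the temperature shifts to match the pace of dissection, so that every well represents the same induction time. Examine stained siblings at collection to confirm that they are loaded. Report fluorescence relative to controls, and use a direct triglyceride assay if an amount of triglyceride is needed. Unless the preliminary series identifies a better time, fill the plate with guts harvested at about 6 hours.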